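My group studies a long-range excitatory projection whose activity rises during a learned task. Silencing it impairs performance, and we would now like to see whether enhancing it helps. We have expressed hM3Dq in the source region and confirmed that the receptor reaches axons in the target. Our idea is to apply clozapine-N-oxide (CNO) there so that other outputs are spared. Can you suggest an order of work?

Begin by establishing whether local CNO strengthens or weakens this connection. Terminal hM3Dq can depress transmission despite exciting cell bodies. A reduction of about one-third is the tentative expectation for rat ventromedial prefrontal synapses in basolateral amygdala. Data are scarce and inconsistent across groups, so let your own recordings decide.

1. Express channelrhodopsin alongside the receptor, and alone in controls, for about six weeks.
2. Patch target neurons in slices that omit the source. Use picrotoxin, a −70 mV holding potential, and submaximal currents around 100 pA.
3. Give light pairs at a 50 ms interval every 30 seconds. Obtain a steady five-minute baseline before introducing 10 μM CNO.
4. Average the last five minutes and evaluate 100 × (CNO − baseline)/baseline with a two-sided test.
5. Examine the second-to-first amplitude ratio. An increase accompanying a smaller first current points toward less release. Verify that controls keep both values.

Move to behavior only with demonstrated enhancement, crossing receptor with drug and monitoring locomotion. Anything else calls for another validated approach, such as optogenetic terminal stimulation.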